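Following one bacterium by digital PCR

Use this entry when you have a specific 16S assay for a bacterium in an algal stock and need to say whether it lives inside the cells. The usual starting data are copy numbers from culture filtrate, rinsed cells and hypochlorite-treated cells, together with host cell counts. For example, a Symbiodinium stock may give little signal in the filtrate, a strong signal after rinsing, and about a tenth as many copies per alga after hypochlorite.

Most people would first divide the treated count by the rinsed count and conclude that a tenth of the bacteria are inside and the rest are on the surface. Do not do this. Digital PCR counts only the DNA that remains amplifiable, and bleach may damage DNA within the host. A bacterium that multiplies internally may also have a more plentiful stage outside. An endosymbiont and a surface colonist can therefore give the same result.

1. Compare rinsed cells with filtrate, on the basis of equal culture volume. This is your evidence of association, and it does not depend on bleach.
2. Record the rinsed and treated counts as "closely associated, location unresolved." List surface attachment, an extracellular stage and internal DNA loss as possible explanations. Replication cannot separate them, because each would recur.
3. Place the bacterium's 16S sequence in a phylogeny. Membership of an obligately intracellular group favors internal replication despite the loss.
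4. Sequence 18S from the stock, because another eukaryote could be the true host.
5. Perform fluorescence in situ hybridization (FISH) with a taxon-specific probe and an antisense control. This step decides location. Use orthogonal views of confocal stacks to tell internal signal from signal on the wall, and confirm by transmission electron microscopy if you can.
6. Score many cells, since even a dominant bacterium may occupy a minority. Measure the positive fraction by FISH flow cytometry. For rinsed cells, calculate bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). The answer includes attached bacteria.
7. Repeat across the growth curve, because one harvest may be unrepresentative.

The evidence behind this caution is slim, and damage to internal DNA has not been demonstrated. Apply no correction factor, and check each new host or wash strength against images.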